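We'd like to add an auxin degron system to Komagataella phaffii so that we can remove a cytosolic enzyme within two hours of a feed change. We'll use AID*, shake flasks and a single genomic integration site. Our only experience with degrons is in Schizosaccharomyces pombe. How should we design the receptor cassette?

Best answer: You are carrying design experience across a species boundary. What counts as an upgrade in one host can be a handicap in another, however reasonable its rationale.

Coming from pombe, you would naturally tether Skp1 to rice TIR1 to encourage ligase assembly. In S. cerevisiae that weakens degradation, and nobody knows why. Nuclear reporters take roughly two hours to clear instead of 20 minutes, and cytosolic ones are slower too, although the fusion avoids plain TIR1's roughly 30% basal loss. Your yeast might go either way, so building only the fusion risks abandoning a workable method.

Make both receptors under one medium-strength promoter, plus a strain with neither, all carrying the same cytosolic GFP-AID* reporter. Compare uninduced fluorescence to measure leak. Then treat all three with NAA, starting with 1 mM if tolerated, and follow them for three hours. Choose the least leaky design that meets your two-hour limit, and confirm it on the enzyme.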